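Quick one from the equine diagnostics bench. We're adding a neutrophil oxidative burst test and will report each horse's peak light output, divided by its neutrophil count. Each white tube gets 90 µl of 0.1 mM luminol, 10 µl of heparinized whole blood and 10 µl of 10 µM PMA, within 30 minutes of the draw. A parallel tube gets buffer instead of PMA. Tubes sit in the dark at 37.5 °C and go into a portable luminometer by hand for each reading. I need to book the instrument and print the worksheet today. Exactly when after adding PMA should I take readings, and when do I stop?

Because the reported quantity is a maximum, the schedule has to bracket it in every horse. A single endpoint would confound the size of the burst with its speed, and dividing by neutrophil count would not correct that. The final PMA concentration is about 0.9 µM, a strong stimulus that bypasses surface receptors, so light could rise within a few minutes. A first reading at ten minutes could miss an early crest.

The opposite error is stopping too soon. Luminol emission depends on myeloperoxidase as well as oxidant production, and its time course can vary with the animal and its illness. Timing borrowed from human blood or isolated cells is not dependable for equine whole blood. An early shoulder could also pass for the peak, which argues for a minimum observation period followed by a stopping rule based on sustained decline.

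Manual reading limits how dense the schedule should be. A 110 µl sample cools readily, so repeated long excursions would alter the kinetics. Brief readings two minutes apart leave most of the time for incubation and should adequately resolve a PMA response, which usually develops over minutes. Later, broader peaks tolerate five-minute spacing.

The remaining concerns do not justify changes. Haemoglobin absorbs some light, but the elevenfold dilution lessens this, and it mainly affects amplitude. Testing within 30 minutes limits cell ageing, while the buffer tube already reveals spontaneous activation.

Read both tubes immediately after addition, every 2 minutes through 30 minutes, then every 5 minutes, returning them promptly to 37.5 °C. From 30 minutes onward, stop once three consecutive PMA readings are below 80% of the highest. Print rows to 90 minutes and book two hours; mark any curve still rising then as peak not reached. I am fairly confident this brackets the peak, though its exact timing is uncertain.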